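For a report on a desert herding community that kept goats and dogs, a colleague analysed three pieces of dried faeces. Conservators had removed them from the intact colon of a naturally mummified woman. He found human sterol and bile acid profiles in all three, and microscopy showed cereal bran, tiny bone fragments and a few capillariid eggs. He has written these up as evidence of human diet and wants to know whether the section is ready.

Accept the human attribution and let him proceed with the dietary interpretation. The pieces came from inside the woman's intact colon, which establishes who produced them.

The producer becomes doubtful when coprolites lie loose in a midden, yard or floor at a site with dogs. Such specimens can have thoroughly human lipids yet contain mostly dog DNA, so host sequencing is needed before their contents are credited to people. Bone fragments and capillariid eggs would put a loose find near the front of that queue. This community did keep dogs, but none could have deposited faeces where these were found. Sequencing to choose between dog and human would consume scarce material to answer a settled question.

He should state the anatomical source, present the lipids as consistent with it, and report the microscopy in the usual way. The bran and bone reflect her last few meals, which need not represent the whole community's diet. The capillariid eggs may have arrived in animal tissue that she ate, so they do not by themselves demonstrate infection. With that wording, the section is ready.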